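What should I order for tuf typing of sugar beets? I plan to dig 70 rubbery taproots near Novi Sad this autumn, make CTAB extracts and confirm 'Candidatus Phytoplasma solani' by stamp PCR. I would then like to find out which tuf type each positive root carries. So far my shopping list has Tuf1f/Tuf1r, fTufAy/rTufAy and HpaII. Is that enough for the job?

**Best answer:** Add fusAF1, fusAF2, tufBR1 and TaiI. With your present primers, expect close to half of the stamp-positive roots to give a barely visible band or an empty lane, although they are infected. Put those extracts through fusAF1/tufBR1 and then fusAF2/tufBR1, and about nine in ten will become typeable. Keep any clear standard products too. Set up separate HpaII and TaiI digests, and run them on 8% polyacrylamide next to tuf-a, tuf-b and tuf-d references to tell the three apart. Buy both primer sets now.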